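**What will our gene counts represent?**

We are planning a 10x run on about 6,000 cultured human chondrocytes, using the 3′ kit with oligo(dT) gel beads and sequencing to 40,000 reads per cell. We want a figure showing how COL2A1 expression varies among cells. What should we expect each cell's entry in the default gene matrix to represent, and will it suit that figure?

**Best answer**

A single number per gene can hide unequal contributions when it is built from several separately recognised sequences. Any sequence that is detected badly drags down the total. In 10x Flex, which sums about three probe pairs per gene, those contributions can span more than a hundredfold. Flex users therefore have reason to examine each probe's mean and consider averaging after removing the weakest.

All of that requires gene-specific probes, and your kit has none. Oligo(dT) captures transcripts by their poly(A) tails, so there are no probe contributions to separate or filter.

Expect each entry to count the distinct captured molecules assigned to COL2A1, a sample of those in the cell. Take the standard matrix, normalise for library size as usual, and draw your figure.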